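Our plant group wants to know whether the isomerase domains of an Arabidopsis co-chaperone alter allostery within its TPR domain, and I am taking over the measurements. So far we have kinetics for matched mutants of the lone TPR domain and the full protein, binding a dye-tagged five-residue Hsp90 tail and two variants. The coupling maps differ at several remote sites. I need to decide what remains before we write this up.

A coupling energy is a property of everything in the complex, including the ligand and its tag. Our remote sites could therefore go quiet with more of Hsp90 present, even if binding is just as tight and both variants agree now. Writing them up as isomerase effects would be premature.

What remains is chiefly to repeat those cycles, alongside some uncoupled sites, in both proteins with about fifteen native tail residues. I'll check whether the number of kinetic phases changes and note which conformation supplies each koff/kon. From those Kd values, coupling is RT ln[(protein mutant × peptide mutant)/(wild-type pair × double mutant)], negative for greater than additive weakening.

For each tail I'll subtract the lone domain's value from the full protein's, carry the errors through and replicate several cycles. I'll attribute a site to the isomerase domains only if its difference persists above about 0.2–0.3 kcal/mol.

Length effects have been little tested, and the longer tail needn't give the true map. It also shifts the dye, which I can check by competition with unlabeled tails of both lengths.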